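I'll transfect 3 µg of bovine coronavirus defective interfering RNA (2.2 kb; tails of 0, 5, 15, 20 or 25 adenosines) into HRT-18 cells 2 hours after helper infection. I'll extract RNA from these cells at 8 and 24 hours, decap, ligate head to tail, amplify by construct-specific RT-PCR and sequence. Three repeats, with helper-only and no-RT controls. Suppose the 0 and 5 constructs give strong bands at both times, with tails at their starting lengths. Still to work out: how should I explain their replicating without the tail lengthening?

Before explaining replication, I need to ask what makes this band. The assay responds to any construct RNA whose ends can be ligated, whether the viral polymerase made it or I put it there. Three micrograms of a 2.2 kb transcript is roughly 2.5 × 10¹² molecules, or about a million per cell in a typical dish. I am extracting those same cells, so this is more direct than carryover in supernatant. Even if only one molecule in ten thousand survived intact, inside cells or protected in transfection complexes, I would have over 10⁸ templates. That is ample for a strong endpoint band at either time.

My controls cannot see this. Helper-only cells show that the primers are specific, and the no-RT reaction excludes DNA, but leftover transcript is authentic construct RNA. Decapping and ligation do not distinguish it from progeny either.

If the 0 and 5 constructs never replicated, I would expect bands at 8 and 24 hours with their starting tails, which is exactly the supposed result. Coronavirus replication depends on the poly(A) tail, so these are also the constructs most likely to replicate poorly. A small population of progeny with repaired tails could be hidden beneath the input.

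I therefore wouldn't claim replication without lengthening, because I am most likely sequencing residual transfected RNA. I would transfect each construct into cells without helper, and ideally include a replication-defective construct with helper, then compare amounts over time by Northern blot or quantitative RT-PCR. Similar signals and tails in those controls would point to persistence. I would also passage nuclease-treated supernatant onto fresh cells and look for construct RNA that increases there. Only after showing helper-dependent accumulation would I interpret the tail lengths, including those of the longer constructs.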